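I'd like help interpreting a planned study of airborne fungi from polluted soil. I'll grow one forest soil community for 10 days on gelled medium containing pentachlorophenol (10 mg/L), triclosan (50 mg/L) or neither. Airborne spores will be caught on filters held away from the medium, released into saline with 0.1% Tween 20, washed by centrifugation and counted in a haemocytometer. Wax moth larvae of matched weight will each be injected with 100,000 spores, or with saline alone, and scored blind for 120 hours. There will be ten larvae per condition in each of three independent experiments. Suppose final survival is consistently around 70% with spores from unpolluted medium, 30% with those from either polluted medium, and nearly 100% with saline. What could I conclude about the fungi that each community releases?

Injecting equal counts compares how harmful the spores are, independently of how many each community sheds. Could adhering pollutant be doing the killing? Your spores are collected away from the medium and washed, and 100,000 weigh roughly a few micrograms. Even an implausibly high 1% load of pollutant or breakdown products would deliver only tens of nanograms, roughly 0.1 to 0.2 mg/kg per larva, far too little to plausibly explain those deaths.

You could conclude that both pollutants make this community release spores that are more lethal to wax moth larvae, raising mortality from about 30% to 70%. That increased virulence could reflect a different species mix, changes within species, or both.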